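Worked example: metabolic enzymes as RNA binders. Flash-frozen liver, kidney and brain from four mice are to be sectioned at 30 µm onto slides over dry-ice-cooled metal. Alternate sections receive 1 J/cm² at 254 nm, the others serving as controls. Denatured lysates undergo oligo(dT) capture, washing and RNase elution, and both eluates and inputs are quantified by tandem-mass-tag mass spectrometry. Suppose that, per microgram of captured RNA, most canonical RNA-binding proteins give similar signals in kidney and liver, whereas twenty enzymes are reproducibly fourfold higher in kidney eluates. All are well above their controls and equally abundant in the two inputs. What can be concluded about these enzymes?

I first ask what differs between kidney and liver besides these enzymes' binding. The tissues may transmit UV differently, and normalising to captured RNA would not cancel unequal crosslinking. But a fourfold advantage in kidney should also lift the canonical RNA-binding proteins, and their signals are similar. The same comparison argues against a large error in RNA quantification or recovery.

Could kidney simply contribute more enzyme, or more sticky background? The inputs are equal, and the signals stand well above non-irradiated sections from the same organs, so carryover is too small to explain the difference. Inputs are compared per unit protein and eluates per unit RNA, but a large mismatch from that scaling should shift proteins broadly, and would hardly single out twenty enzymes.

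I conclude that these enzymes crosslink about fourfold more to the captured poly(A) RNA in kidney than in liver, most likely reflecting tissue-dependent RNA association that is not explained by their abundance. The experiment leaves the cause open, whether it is metabolites, modifications, partners or the availability of target transcripts. It also does not tell me what fraction of each enzyme is bound or what the binding does.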